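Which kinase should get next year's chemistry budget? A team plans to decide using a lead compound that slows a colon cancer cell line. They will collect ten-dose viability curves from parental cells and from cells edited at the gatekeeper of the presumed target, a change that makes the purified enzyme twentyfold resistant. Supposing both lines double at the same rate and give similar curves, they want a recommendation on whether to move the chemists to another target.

Most people would divide the two EC50 values, get about one, and move the chemists. To see what that assumes, follow the dose through to growth.

For simple inhibition, kinase output is E × a / (1 + C/K), where E is enzyme amount, a is activity per enzyme, C is free intracellular drug and K is the concentration that halves activity. Growth then depends on that output and on the rest of the cell. The EC50 ratio isolates the change in K only if everything else stays equal.

Matching doubling times do not establish that. In Plasmodium falciparum, a CDPK1 gatekeeper mutation raises K over tenfold and roughly halves a, while parasites grow normally and lose none of their sensitivity. The budget decision therefore needs the other terms.

1. Measure a first. Compare mutant and wild-type phosphorylation of a separate substrate per amount of enzyme. Autophosphorylation can look intact in a badly impaired kinase.
2. Repeat the curves with two independent edited clones and an unrelated drug, to reveal clonal and general sensitivity differences.
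3. Measure target inhibition in treated cells across the same doses.
4. If a is reduced, assay the lead against plausible backup kinases. Consider adding curves for a selective backup inhibitor and for a second target inhibitor that spares the backup and that the mutant enzyme resists.
5. For each compound, clone and independent run, calculate d = ln(mutant EC50 / parental EC50). Over n runs, the ratio's confidence interval is exp(mean d ± t × SD/√n), with n − 1 degrees of freedom for t. Plan enough runs to resolve a 1.5-fold shift, or about 0.4 in d.

Once the clones agree and the unrelated drug is unshifted, allocate the budget. If cells resist only the second target inhibitor, keep the kinase and investigate what else the lead probably hits. If they resist neither target inhibitor although the mutant kinase keeps working in treated cells, fund the search for another target.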